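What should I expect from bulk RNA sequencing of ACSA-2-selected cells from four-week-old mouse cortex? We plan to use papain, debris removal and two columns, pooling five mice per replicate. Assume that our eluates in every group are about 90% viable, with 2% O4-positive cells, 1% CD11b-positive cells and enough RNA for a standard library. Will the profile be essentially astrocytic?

Best answer: Your design lets one surface marker define a cell type, which goes wrong when another population is collected with it in quantity. That can happen in juvenile cortex, where this method may give just 60% astrocytes and a third O4-positive oligodendroglia, probably because they share the antigen. The usual cure is anti-O4 depletion before labelling.

However, you specify 2% O4-positive cells across all groups. That is already below the roughly 6% left after depletion, and the step is meant to be skipped when these cells are rare.

So yes, expect a predominantly astrocytic profile, with Slc1a2, Aqp4 and Aldh1l1 well represented. Run your two columns, pellet and lyse the cells, and make the libraries as planned.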